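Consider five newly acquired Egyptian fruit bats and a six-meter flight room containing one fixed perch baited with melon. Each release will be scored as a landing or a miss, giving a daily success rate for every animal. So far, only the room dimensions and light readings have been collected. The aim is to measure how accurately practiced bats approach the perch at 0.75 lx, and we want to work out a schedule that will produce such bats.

A reliable landing requires both learning the perch's location and flying to it. Sight reaches farther than sonar, so learning probably depends on light, whereas a familiar flight can draw on memory. That explanation is unproven, but it implies that starting at 0.75 lx can yield persistent misses from bats capable of performing there. Therefore, separate the two demands. Train at about 28 lx until each bat achieves 80% success on two successive days. Then, preserving the layout, retrain at 0.75 lx, and test only those that meet the standard again.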